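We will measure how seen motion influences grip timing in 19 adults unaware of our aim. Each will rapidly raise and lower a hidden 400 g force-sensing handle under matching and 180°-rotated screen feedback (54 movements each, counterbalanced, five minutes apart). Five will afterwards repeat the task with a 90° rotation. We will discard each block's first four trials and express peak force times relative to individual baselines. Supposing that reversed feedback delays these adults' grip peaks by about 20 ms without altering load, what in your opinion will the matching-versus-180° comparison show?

Each participant serves as their own control, and with load unchanged, a shift in grip timing can be attributed to the visual feedback. Reusing five people might suggest a practice effect, but their 90° session comes after both blocks of interest, so it cannot influence those data. Within the main comparison, counterbalancing spreads practice and fatigue across conditions, while the break and discarded trials reduce carry-over. Subtracting a person's baseline from both conditions leaves their difference intact.

About 50 movements remain per condition. If trial-to-trial scatter is roughly 40 ms, each person's difference will have a standard error of about 8 ms. Even allowing a rough 15–20 ms of true variation between people, the group mean would have a standard error of only 4–5 ms, well below the supposed effect.

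The comparison should show grip force peaking about 20 ms later under 180°-rotated feedback than under matching feedback, very probably significant in a paired test, indicating that seen motion influences grip timing even when the physical load is the same.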